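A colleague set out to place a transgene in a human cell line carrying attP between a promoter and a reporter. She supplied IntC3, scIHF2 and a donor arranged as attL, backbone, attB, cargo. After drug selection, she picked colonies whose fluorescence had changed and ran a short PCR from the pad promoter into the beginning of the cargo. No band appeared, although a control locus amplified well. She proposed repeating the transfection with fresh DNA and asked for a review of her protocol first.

Targeted clones made with IntC3 and a donor bearing both attB and attL are most likely to have recombined through attL, with the backbone still in place. In such a clone, kilobases of vector separate her two primers. Her blank gel is therefore compatible with successful targeting, and she should keep the colonies and proceed as follows.

1. She should redraw the locus, cutting the donor at attL and following it all the way round. The exchange is POP′ × BOP′ → POP′ + BOP′, so no attR forms. The result is flank, promoter, attP, backbone, unreacted attB, cargo, attL, reporter, flank.

2. She should ask what her drug selected for. A promoterless marker after attB would be cut off from the pad promoter by the backbone, so a marker with its own promoter is worth considering. Even among resistant colonies with the right colour, only a minority may prove targeted.

3. She should retest the same DNA with a promoter-to-backbone pair and a pair running from the cargo's far end to the reporter. Two bands support the attL map.

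4. Alongside these, she should repeat her original reaction and add a backbone-to-reporter pair. Those two together detect whole-plasmid entry at attB. Her original band combined with the cargo-to-reporter band would point to a circle that had shed its backbone.

5. She should subclone each positive, sequence its two junctions and check the internal arrangement by PCR. A Southern blot with a fragment extending into the genomic flank will test copy number.

If the project requires entry at attB, she should delete attL from the donor. If it requires a locus without vector DNA, she needs a separate, verified excision with Cre or Flp.

The reason for the attL bias is unknown, and support for it comes from a narrow set of conditions. The parallel reactions will show whether it applies to her line.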